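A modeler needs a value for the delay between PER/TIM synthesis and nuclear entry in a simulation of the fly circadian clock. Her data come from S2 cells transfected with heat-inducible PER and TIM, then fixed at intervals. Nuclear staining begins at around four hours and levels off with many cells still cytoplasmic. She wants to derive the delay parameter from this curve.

PER enters the nucleus aboard TIM, which needs importin α1. The observed lag therefore combines any regulated waiting with time spent awaiting transport. Some S2 sublines appear short of this importin, whereas extra importin seems not to alter period in flies. It follows that the fitted delay could partly describe the culture.

Before fitting, repeat the time course with co-transfected full-length importin α1 alongside empty vector, sampling hourly at first. Earlier or fuller entry means import capacity contributes. Any remaining lag might be regulatory, but confirm it in pacemaker neurons before making it a clock parameter.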